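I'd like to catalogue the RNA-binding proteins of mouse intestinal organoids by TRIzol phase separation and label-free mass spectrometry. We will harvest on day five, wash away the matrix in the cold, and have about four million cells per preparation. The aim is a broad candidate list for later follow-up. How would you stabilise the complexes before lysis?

With so few cells, consider what fraction of the complexes will survive purification. When only covalently attached molecules are kept, a reaction that attaches a small minority discards most of the sample, and the rarer species drop below detection.

This probably explains the poor protein yield of conventional 254 nm UV in cultured human cells. I suspect it would shorten your catalogue too, making real binders seem absent from the intestine.

In HEK293T cells, mild formaldehyde recovers much more protein, while recovery stays RNase-dependent and histone H3 and actin stay out. That selectivity isn't established for organoids, so run a pilot. Fix washed organoids in 0.1% formaldehyde in PBS for 10 minutes at room temperature, and quench with 125 mM glycine for 5 minutes. Blot equal fractions beside UV, uncrosslinked and no-RNase preparations. If the method transfers, hnRNP C and SRSF1 should be stronger than with UV and depend on RNase, with H3 and actin excluded. In that case, build the catalogue with formaldehyde, and use UV to test the best candidates for direct binding.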